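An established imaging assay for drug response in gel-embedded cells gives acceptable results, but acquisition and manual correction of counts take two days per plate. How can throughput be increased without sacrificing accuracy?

Start by reducing manual correction, which is usually the largest hands-on cost, and then acquire only the images that the result needs. Time each step on one plate, and use your previously corrected plates as the reference for every change.

Sort the existing corrections into merged cells, missed dim cells and debris. If one error dominates, background subtraction, a size filter or watershed splitting may remove it. Otherwise, fine-tune Cellpose or StarDist on a few dozen corrected images, including high doses and deep planes, where segmentation tends to fail. Run the analysis in batches on a GPU, and review only flagged wells, such as those with poor focus or discordant replicates, plus a random 5 to 10%.

To shorten acquisition, reanalyze existing stacks with half the fields and every second or third plane, keeping the sparsest sampling that preserves the answer. For counting nuclei, a 10x objective with 5 to 10 µm steps is often enough, and it covers four times the area of a 20x. Aim for several hundred cells per control well. Use 2 × 2 binning if nuclei remain well resolved, drop unnecessary channels, and automate positions and focus. Maximum projections speed analysis in sparse gels, but merge overlapping cells in dense ones. Fixed plates can run overnight, although calcein and ethidium would need replacing with a fixable dead-cell stain.

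Validate the new workflow on two or three plates that weren't used for tuning. Set limits beforehand, for example counts within 10% of the reference, IC50 within normal run-to-run variation, and no meaningful fall in Z′. Examine the error at each dose, because a bias confined to treated cells distorts the curve even when overall agreement looks good.

If that is still too slow, screen with CellTiter-Glo 3D and image only the hits. It takes about an hour per plate, but measures ATP, so confirm that it lyses cells throughout your gel and tracks your counts.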